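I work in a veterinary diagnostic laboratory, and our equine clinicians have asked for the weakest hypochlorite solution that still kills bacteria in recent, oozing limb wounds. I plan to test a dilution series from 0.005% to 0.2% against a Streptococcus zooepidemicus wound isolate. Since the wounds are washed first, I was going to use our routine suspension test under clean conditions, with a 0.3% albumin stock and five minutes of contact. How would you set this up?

Add peptides, or you will probably recommend too weak a solution. Washed wounds keep releasing exudate, whose protein breakdown products appear to use up chlorine faster than intact albumin. Your lowest strength could look excellent under clean conditions yet do nothing in exudate. Switching to albumin with erythrocytes can overcorrect, even at a realistic protein level.

Take up the streptococci in sterile pH 7.2 broth containing, per litre, 15 g casein peptone, 5 g soy peptone and 5 g sodium chloride. Leave 0.5 mL with 0.5 mL of your albumin stock for two minutes, then add 4 mL of hypochlorite. Each tube now holds 2 g/L peptone and 0.3 g/L albumin. Neutralize at 1, 5 and 15 minutes, since killing may merely be slowed. Choose your strength from these tubes, keeping both standard loads as comparators.

The recipe rests on sparse evidence with human exudate. Check a partially lethal strength by replacing the albumin with pooled, centrifuged, sterile-filtered acute equine exudate, using cells in ordinary diluent. Performance in bleeding wounds, biofilms or undiluted exudate needs separate testing.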